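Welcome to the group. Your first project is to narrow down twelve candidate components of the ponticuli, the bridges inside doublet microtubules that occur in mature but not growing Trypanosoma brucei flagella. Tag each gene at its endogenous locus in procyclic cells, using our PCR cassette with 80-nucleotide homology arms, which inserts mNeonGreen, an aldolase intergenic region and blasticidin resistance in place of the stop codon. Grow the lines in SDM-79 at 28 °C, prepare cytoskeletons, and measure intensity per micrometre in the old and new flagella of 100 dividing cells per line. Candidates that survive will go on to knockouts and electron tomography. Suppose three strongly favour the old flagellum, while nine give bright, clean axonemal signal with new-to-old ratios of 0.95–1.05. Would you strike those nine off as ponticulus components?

If ponticuli are absent from growing flagella, a component should be scarce in the new one, so a ratio near one looks like grounds for exclusion. Could the measurement have flattened a real difference? Intensity per micrometre accounts for length, and bright, clean signal makes background an unlikely explanation. Extraction removes soluble protein, so I am looking at bound material. Slow fluorophore maturation would make the new flagellum dimmer, which could flatter the three but would not explain the nine. The medium, temperature and blasticidin give me no particular reason to expect early loading.

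The tag could obstruct entry into the microtubule lumen, although I would sooner expect weak or misplaced signal from that. But the cassette also inserts the aldolase intergenic region. Besides allowing the resistance gene to be processed, that supplies the tagged transcript's 3′ untranslated region, displacing its own. Trypanosomes transcribe genes polycistronically and rely heavily on those regions to control how much protein is made and when. So these lines have the endogenous locus without necessarily having endogenous regulation.

Does that matter for this readout? If ponticuli form late because the axoneme must mature before accepting them, altered expression should leave the old flagellum favoured. If they form late because their components are withheld during growth, supplying one at the wrong time could let it load into the new flagellum, giving just this bright, even signal. Nothing here tells me which applies. The three asymmetric lines show that the cassette can permit asymmetry, but those proteins may be controlled differently. Counting 100 cells cannot help, since every cell carries the same substitution.

Many of the nine may well be ordinary axonemal proteins, and mistimed expression is only a risk. Still, it affects the very property I am selecting on, and a discarded candidate never reaches the knockouts that could correct the mistake.

I am confident that I should not strike them off yet. I would advance the three and retag the nine at the N terminus, keeping their native 3′ untranslated regions, then drop those that still label old and new flagella equally.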